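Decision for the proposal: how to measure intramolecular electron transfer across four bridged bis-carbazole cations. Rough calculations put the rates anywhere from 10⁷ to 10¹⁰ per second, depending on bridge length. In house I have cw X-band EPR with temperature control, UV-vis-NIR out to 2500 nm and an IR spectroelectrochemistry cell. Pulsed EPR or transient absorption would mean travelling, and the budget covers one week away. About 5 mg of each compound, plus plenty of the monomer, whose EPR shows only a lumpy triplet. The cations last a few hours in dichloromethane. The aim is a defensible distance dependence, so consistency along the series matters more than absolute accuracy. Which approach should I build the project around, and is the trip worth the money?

Build it around Marcus-Hush analysis of the intervalence band, the method most likely to cover all four consistently. Keep solvent, counterion and distance definition fixed, use fresh samples, and correct for disproportionation. Report coupling against distance, with rates as derived quantities. Try the longest bridge first, since its band may be weak or hidden.

Validate with variable-temperature EPR at about 0.1 mM and 190 to 290 K, for compounds near 10⁷ to 10⁹ per second. Your lumpy triplet probably hides proton couplings that hopping also averages, so include them in the simulations and refit the monomer's residual width before fitting rates. IR coalescence needs faster rates than yours.

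I wouldn't travel for transient absorption, which measures photoinduced dynamics. Reserve the money for monomer ENDOR, and go if the fitted rates shift appreciably across plausible proton couplings. Check beforehand that the carbazole 3,6-positions are blocked, since oxidative coupling creates misleading near-IR bands.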